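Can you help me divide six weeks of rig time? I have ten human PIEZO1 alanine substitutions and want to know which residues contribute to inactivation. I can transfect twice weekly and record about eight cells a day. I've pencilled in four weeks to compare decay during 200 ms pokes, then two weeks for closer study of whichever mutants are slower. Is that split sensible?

That schedule lets one measurement decide what never gets examined again, and the measurement assumes that constant position means constant stimulus. In a material that relaxes, it doesn't. The drive weakens, and responses decline even when their own stopping mechanism is broken.

For you, the probable result is deactivation mixed into every decay. A substitution that severely impairs PIEZO1 inactivation can look like wild type, so your final fortnight could omit an important residue. Other groups' results are mixed, which is a reason to compare assays on your own mutants.

Book the first five weeks for cell-attached pressure clamp of all ten, with wild type in every transfection. Use high potassium, −60 mV and 500 ms suction steps to about −80 mmHg, budgeting ten seconds between steps for recovery. Score peak over end-of-step current near saturation. In the same patches, compare −60 mmHg peaks with and without an immediately preceding 500 ms at −20 mmHg. Spend the last week on the poking comparison. If time runs short, leave unfinished residues unclassified, since a negative needs both pressure-clamp measures.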